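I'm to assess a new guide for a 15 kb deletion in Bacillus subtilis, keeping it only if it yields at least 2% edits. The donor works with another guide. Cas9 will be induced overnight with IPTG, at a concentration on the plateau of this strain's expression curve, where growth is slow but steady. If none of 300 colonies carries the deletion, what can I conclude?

The obvious worry is a faulty donor, but its success with another guide disposes of that.

What catches my eye is a verdict resting on one dose, since a feeble responder can sit at background until it's driven harder. When toxic Cas9 is held down to let cells grow, weak guides can look inactive, probably through shortage of enzyme. A one-generation pulse well above the growth limit may then uncover them.

For that to help, though, more inducer has to make more Cas9. My concentration is already on the plateau, so there's no reserve of expression for a pulse to draw on.

I can read the result in the ordinary way. Zero in 300 puts the frequency below about 1% at full induction, which misses our requirement. I'd record that bound and choose another guide without a pulse retest.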